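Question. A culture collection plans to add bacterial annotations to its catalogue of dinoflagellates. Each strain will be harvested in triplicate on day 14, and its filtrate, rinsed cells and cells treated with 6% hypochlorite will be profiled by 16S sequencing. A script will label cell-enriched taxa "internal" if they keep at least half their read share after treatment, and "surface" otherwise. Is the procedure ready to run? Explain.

Model answer. The script treats failure to survive an external treatment as proof of an external position. Any such rule can misfile things that are harmed despite being enclosed, or that occur on both sides of the boundary.

In this catalogue, the error would turn endosymbionts into surface bacteria. A resident of algal cells can drop from roughly a third of reads to below 5% after hypochlorite, far past the cutoff. Possibly its DNA is attacked inside the host, or possibly it has a plentiful stage outside.

The sequencing can proceed, but the labelling must change. Moving the cutoff will not help, because real surface bacteria decline too. Establish association by comparing rinsed cells with filtrate, list the percentages before and after bleach, and enter depleted taxa as "closely associated, location unresolved". Assign a location only after confocal imaging with a taxon-specific fluorescent probe and an antisense control.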